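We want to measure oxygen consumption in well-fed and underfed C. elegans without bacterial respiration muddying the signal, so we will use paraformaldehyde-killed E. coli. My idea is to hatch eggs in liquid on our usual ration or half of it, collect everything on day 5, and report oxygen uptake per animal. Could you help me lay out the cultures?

A quick result could report that dieting lowers adult respiration when the underfed sample actually contains dauer larvae. With heat-killed E. coli in liquid, merely halving an adequate ration can cause that arrest, although live food can be diluted much further. This is known from hands-on culture work rather than a measured curve. The margin for chemically killed food is unsettled, so assume yours has little to spare.

Raise all the eggs on the ration you know produces adults. Confirm adulthood at about 72 hours at 20°C, wash the worms, and divide them between full and half food. They are then past the point of entering dauer.

Should you ever need underfed larvae, first test both rations with the same food batch, using three wells of 25–50 eggs apiece. Count adults on days 3–5, identify dauers by survival in 1% SDS, and accept only a ration that permits maturation.

For your present question, split the adults on day 3, then separate them from their offspring and measure both groups on day 5.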